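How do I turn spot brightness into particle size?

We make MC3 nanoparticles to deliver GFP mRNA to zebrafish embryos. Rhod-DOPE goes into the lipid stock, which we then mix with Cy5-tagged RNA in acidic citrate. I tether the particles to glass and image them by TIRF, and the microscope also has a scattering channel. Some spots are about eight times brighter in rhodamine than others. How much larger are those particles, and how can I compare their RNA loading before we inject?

The standard conversion takes radius as the square root of brightness, assuming that a phospholipid dye stays in the shell. Premixed Rhod-DOPE in these particles tends to follow volume, however. Its negative charge probably gets it trapped with the RNA while MC3 is protonated. Expect to need the cube root, which makes your bright particles twice the radius, where the square root would give 2.8 times.

Calibrate this on your own preparation:

1. Obtain radii without fluorescence. Image scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index using a Rayleigh–Gans–Debye model. Drop bad fits and sizes at which scattering no longer increases.
2. Correct both scattering and fluorescence for evanescent decay, which dims big particles. Divide fluorescence by exp(−z/d) averaged over the particle, with z the height and d the intensity decay length.
3. Treat particles lacking RNA as their own group.
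4. Regress log intensity on log radius to get the RNA slope a and dye slope b. Area gives about 2 and volume about 3. An RNA-free shell of thickness t can lift a to 3r/(r−t).
5. Compute the change in RNA/dye between sizes as (r₂/r₁)^(a−b). If both follow volume, it barely changes, which means equal RNA concentration.

Then plot log dye against log RNA, which largely bypasses sizing errors. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label. Make a batch with fluorescent PEG-lipid to show that you can detect area scaling, and don't interpret a slight fall in intensity/r³, because noisy radii produce one.

The evidence is limited to MC3 particles around 70–80 nm in median radius, and the charge explanation is untested. Don't carry the cube root over to other dyes, labels added afterwards or hollow liposomes.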